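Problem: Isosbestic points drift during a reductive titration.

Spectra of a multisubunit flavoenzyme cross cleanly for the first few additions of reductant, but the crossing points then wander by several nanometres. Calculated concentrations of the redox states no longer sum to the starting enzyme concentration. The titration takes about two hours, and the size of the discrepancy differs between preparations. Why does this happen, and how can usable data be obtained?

The likeliest cause is that the enzyme deteriorates during the two hours, releasing flavin, dissociating or aggregating. This creates species missing from the reference spectra and would explain the variation between preparations. Crossing points also move normally when hydroquinone starts to form after semiquinone, but a correct three-state fit would still sum to the total.

The quickest test is to reoxidize the finished sample with air and compare it with the starting spectrum, correcting for dilution. Full recovery points towards the analysis, whereas a changed spectrum points towards damage. Hold a second sample for two hours without reductant to see whether time alone is responsible.

Flavin in the filtrate from a centrifugal concentrator, best detected by fluorescence after reoxidation, confirms cofactor loss. A baseline that rises towards short wavelengths and is elevated at 750 to 800 nm suggests aggregation. For either problem, use freshly gel-filtered enzyme, work at 10 to 15 °C, and try 10% glycerol. A higher protein concentration in a shorter cell helps keep subunits and flavin bound.

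If the enzyme recovers fully, check the volume correction, evaporation and lamp drift. Use a sealed cuvette and keep total additions below about 5% of the volume. Then consider slow equilibration or an unmodelled species, such as a second cofactor or an NAD⁺ charge-transfer complex. About 1 µM of a suitable mediator, such as benzyl viologen, speeds equilibration, and singular value decomposition estimates how many components are needed. Fit above about 400 nm to avoid reductant absorbance, and use fresh dithionite if that is your reductant, because its sulfite product forms adducts with some flavoenzymes.

When the enzyme cannot survive the full run, prepare a fresh anaerobic aliquot for each point and read it as soon as it settles. Check the radical concentration at two or three points by EPR. Existing early points remain usable where the total holds within about 5%, but do not force the later ones to sum correctly.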